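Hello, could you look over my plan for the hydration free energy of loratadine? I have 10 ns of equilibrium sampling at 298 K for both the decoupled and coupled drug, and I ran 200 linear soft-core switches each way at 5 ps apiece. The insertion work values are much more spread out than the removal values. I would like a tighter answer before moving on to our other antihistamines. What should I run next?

Change the path first. Linear insertion probably leaves water inside the drug until late, then ejects it irreversibly. Keep your soft cores and mix the states by enveloping distribution sampling, with A decoupled, B coupled and β = 1/kT:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Your equilibrium runs supply the means μ and standard deviations σ of ΔU = U_B − U_A. Use your switching energy definitions, and make sure singular overlaps do not dominate. Then choose E = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

The negative sign is essential. Whenever leftover water keeps ΔU above the moving target E, coupling strengthens and pushes that water out earlier.

Sweep λ linearly both ways, with the offset's motion included in the work. Take the Bennett acceptance ratio estimate for insertion and add μ_B to undo the final shift.

Half the sum of the mean forward and backward work should fall below your current value. Adjust the factor −10 to lower it further, and try 10 ps if work overlap stays poor.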